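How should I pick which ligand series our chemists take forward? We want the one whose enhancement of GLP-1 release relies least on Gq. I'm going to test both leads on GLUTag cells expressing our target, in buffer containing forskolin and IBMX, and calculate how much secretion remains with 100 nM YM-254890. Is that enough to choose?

The detail that stands out is YM paired with forskolin/IBMX. In GLUTag cells, even 100 nM suppresses that background without your target, so both leads could look Gq-dependent. Switch to 300 nM PMA, whose response YM leaves intact. Verify this in ligand-free wells, and make sure both leads still show clear effects, as PMA can shrink them. Score each against stimulus-only secretion, separately for YM and vehicle. Tell the chemists that PMA might hide a Gq component by activating protein kinase C, and once both checks pass, favour the lead whose effect best survives YM.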